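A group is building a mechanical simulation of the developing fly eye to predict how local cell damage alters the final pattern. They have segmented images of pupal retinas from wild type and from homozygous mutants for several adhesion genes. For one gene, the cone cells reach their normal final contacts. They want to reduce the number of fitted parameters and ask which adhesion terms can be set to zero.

Deleting that gene's term now could make the simulation miss real failures after local damage. To see why, take a simplified model in which exchange succeeds when

D = b + p − q > 0.

Here p and q are the protein's contributions at contacts favoring and opposing exchange, including outer contacts, and b is a positive bias from everything else.

If p = q = a in wild type, D = b. Uniform loss also gives D = b, so the existing images cannot determine a. Removing p alone gives D = b − a, and exchange fails whenever a exceeds b.

Constraining a therefore requires small, marked clones of the same allele. Classify clusters by mutant position (separating pair, joining pair, or surrounding pigment cells) and by one versus both cells affected. After wild-type exchange ends, calculate f = defective/scored for each class. Pooling gives Σwf, where w is each class's share of clusters, so rare sensitive classes nearly vanish.

Drop the term only if well-sampled classes match internal wild-type clusters and uniform mutants. This model is illustrative, and a mosaic defect would justify keeping the term without establishing a natural imbalance.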